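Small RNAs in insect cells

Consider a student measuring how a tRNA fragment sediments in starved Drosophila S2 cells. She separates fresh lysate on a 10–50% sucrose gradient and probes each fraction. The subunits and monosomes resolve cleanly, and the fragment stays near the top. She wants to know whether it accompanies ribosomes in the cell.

Weakly held RNAs can detach during fractionation, even after light cross-linking. Retaining them may require about 2% formaldehyde, applied to cells for 10 minutes at room temperature. Quench with glycine, then sonicate in cold lysis buffer, because fixed cells resist opening while their polysomes tolerate the treatment.

This dose is not established for insect cells, so test 0, 0.5, 1 and 2%, plus something higher. Calculate the proportion of fragment sedimenting at 40S or beyond. Stop increasing the dose when that proportion levels off, or just before lysis deteriorates. Wider peaks are an acceptable cost.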